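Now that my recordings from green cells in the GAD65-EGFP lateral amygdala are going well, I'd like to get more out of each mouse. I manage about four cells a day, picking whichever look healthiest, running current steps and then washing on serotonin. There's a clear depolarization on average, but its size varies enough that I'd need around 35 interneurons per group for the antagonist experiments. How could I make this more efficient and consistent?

Your biggest gain will probably come from recording one confirmed interneuron type. In this region, perhaps a third of GAD65-EGFP cells are principal neurons, and the interneurons themselves have different serotonin receptors, so picking the healthiest cells likely pools strong responders with nonresponders. That share is uncertain, so stain sections from a few mice for CaMKII, and meanwhile budget about 1.5 green cells per interneuron.

- Fill every cell with biocytin. Densely spiny dendrites and CaMKII indicate a principal neuron, while sparse spines and VGAT-positive boutons indicate an interneuron. Report principal and unresolved cells separately.
- Sort your existing cells by spike width, adaptation and soma size, and see which class responds consistently. These classes are provisional, since CCK basket cells can resemble principal neurons. Fix your inclusion criteria once fills confirm them, then use the current steps to decide whether to continue before exposing the slice.
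- Make each cell its own control. Apply serotonin briefly, wash for 10 to 15 minutes, and repeat in antagonist, with interleaved vehicle repeats to measure desensitization. Local puffs recover faster and catch the 5-HT3 responses that bath application largely misses.
- Start every cell at the same potential, around −65 mV, and add 0.5 to 1 µM TTX after the steps to remove network effects.
- Hemisect the slices so that each recording gets fresh tissue, and share the spares with a second rig if you can.

Pilot the double application in five or six confirmed interneurons, then recalculate your sample size from the variability of the paired differences. If the second response fades badly, preincubate one hemislice in antagonist and use its partner as the control. Either way, spread the cells across several mice and account for animal in the analysis.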